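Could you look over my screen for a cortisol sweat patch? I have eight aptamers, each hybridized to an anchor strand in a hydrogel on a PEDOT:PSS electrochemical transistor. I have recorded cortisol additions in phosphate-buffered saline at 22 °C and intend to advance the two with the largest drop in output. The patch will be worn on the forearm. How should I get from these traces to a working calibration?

Keep all eight for now. Neutral cortisol signals by changing an aptamer's shape, and temperature changes the starting shape. On skin, a drop could vanish or become a rise despite continued binding, and a flat candidate could work. A fresh baseline won't fix that.

Titrate each at 22, 25, 30, 33, 35 and 37 °C in artificial sweat. Fit the signed change against concentration, S = Smax·c/(K + c), at every temperature. Advance those responding reliably, upward or downward, throughout the skin range, and calibrate at the temperature of wear.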